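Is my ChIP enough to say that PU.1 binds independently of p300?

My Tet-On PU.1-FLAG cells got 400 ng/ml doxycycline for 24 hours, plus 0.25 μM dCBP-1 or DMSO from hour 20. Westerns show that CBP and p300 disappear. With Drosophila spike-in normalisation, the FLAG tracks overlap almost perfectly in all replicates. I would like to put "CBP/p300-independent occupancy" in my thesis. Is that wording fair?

**Best answer**

It is fair only if both sets of nuclei contained the same amount of PU.1-FLAG. Four hours of dCBP-1 can be enough to increase expression from a Tet-On construct, and more molecules binding less well can give identical tracks. Your fly chromatin, replicates and depletion blots would all look fine in that case. Nobody should assume that the increase is universal, as the evidence is thin, but a quantitative nuclear FLAG western at hour 24 will tell you.

If the bands match, keep your doses. If the degrader band is stronger, hold DMSO at 400 ng/ml and step doxycycline down in the degrader arm until they match. Redo the ChIP there, checking FLAG and depletion in those same cells. Don't just rescale the tracks by the western, because occupancy need not follow concentration linearly.

Then compare signal separately at sites with high and low p300 before induction, and back it up with an inhibitor at matched expression. If the peaks survive, write that CBP/p300 is "largely dispensable for maintaining occupancy over four hours".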